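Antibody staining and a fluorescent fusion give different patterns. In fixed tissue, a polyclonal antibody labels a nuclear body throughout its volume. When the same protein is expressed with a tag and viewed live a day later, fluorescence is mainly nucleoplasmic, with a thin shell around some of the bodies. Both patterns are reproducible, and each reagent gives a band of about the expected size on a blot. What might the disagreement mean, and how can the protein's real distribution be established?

My best bet is that the antibody shows the steady-state distribution and the fusion hasn't reproduced it. A shell is a common antibody penetration artifact, but here the antibody reaches the interior. The blots don't settle it, since they show neither that the fusion functions nor what the antibody binds in tissue.

These are the causes I'd consider, likeliest first:

1. Overexpression has saturated the binding sites, leaving the excess in the nucleoplasm. Titrate expression down tenfold or more, aiming below the endogenous level on a blot probed with your antibody.
2. The tag hinders entry or binding. Move it to the other end, and use a monomeric fluorescent protein with a flexible linker.
3. The core exchanges slowly, so new protein reaches the surface first. Image at two and three days to see whether it fills in. Slow recovery after photobleaching would support this. In nondividing cells, the bodies predate the fusion and endogenous protein may already hold the sites, so even a true resident may fail to accumulate, and more expression is unlikely to help. Try the same construct in dividing cells or embryos, where new bodies form with the fusion present.
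4. The antibody recognizes another body component or a different isoform. Check that staining disappears after knockout or knockdown, and try an antibody to a separate epitope.
5. Fixation has extracted the nucleoplasmic pool or redistributed the protein. Compare formaldehyde with cold methanol.

The quickest test is to image expressing cells live, then fix them and stain with the polyclonal, including a body marker and untransfected controls. If the fusion's shell persists around an antibody-positive core, the reagents are seeing different populations. If the fusion's own pattern changes, fixation is responsible. Alongside this, try a small epitope tag such as HA at low expression, since a filled body would implicate the bulky tag or the dose. Use confocal sections through the middle of large bodies, because small shells blur into solid spots.

The strongest evidence would be a functional tag at the endogenous locus that agrees with knockout-validated staining. If editing isn't practical, use low-level rescue after depletion. Keep in mind that a shell could also be a real subcompartment, particularly if it survives these controls.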